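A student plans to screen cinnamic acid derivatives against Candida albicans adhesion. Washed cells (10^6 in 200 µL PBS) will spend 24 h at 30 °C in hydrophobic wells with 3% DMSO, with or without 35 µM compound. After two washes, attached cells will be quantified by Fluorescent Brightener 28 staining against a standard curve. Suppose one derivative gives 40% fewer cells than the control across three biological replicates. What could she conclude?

She could conclude that, at 35 µM, this derivative reduces the number of C. albicans cells that remain attached to the hydrophobic surface by about 40% under her assay conditions. Provided the reduction is consistent across the three replicates and clearly exceeds their scatter, it is a good screening hit.

The comparison is sound because the compound is the only thing that differs between treated and control wells. One might wonder about the 3% DMSO, which could plausibly alter cell surfaces or their interaction with the plastic. However, the control wells contain the same 3% for the same 24 hours, so any effect of the solvent on sticking is already part of the baseline. To produce a false hit, the solvent concentration would have to differ between the groups, and here it does not. The 40% reduction can be credited to the derivative.

The rest of the design supports that reading. Washed cells in PBS have almost nothing to grow on, so a lower count is unlikely to reflect slower multiplication. Both groups start with the same number of cells and receive the same two washes. Fluorescent Brightener 28 binds cell wall chitin, and the standard curve converts that signal into an estimate of cell number. Three biological replicates show whether the effect recurs in independently grown cultures.

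She should report the result as roughly 60% of the vehicle control's adhesion, showing the three individual values and a confidence interval, and specifying 24 hours at 30 °C in PBS with 3% DMSO. The screen does not identify how the compound reduces attachment, so the natural next steps are a concentration series to establish its potency and then experiments on its mechanism.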